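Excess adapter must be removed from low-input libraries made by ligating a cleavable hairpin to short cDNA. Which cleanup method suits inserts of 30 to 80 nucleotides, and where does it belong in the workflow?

I'd clean up twice, after ligation and again after hairpin cleavage, using a silica column that retains short single strands, such as RNA Clean & Concentrator. The first cleanup matters even at low input, because USER can leave most ligated hairpins uncut in a heat-inactivated T4 DNA ligase and PEG mix, and those amplify poorly. Digest in fresh buffer. Cleavage breaks the free adapter into smaller pieces, which the second column mostly removes if they are short enough.

If too much adapter remains, use SPRI beads with isopropanol for the second cleanup, as standard ratios risk losing your shortest products. Start with about 1.8 volumes of beads and isopropanol at roughly 20 to 25% of the final mixture. Wash twice with 80% ethanol, avoid overdrying, and elute in 15 to 20 µL of low-EDTA Tris with 0.05% Tween 20 in low-bind tubes. More isopropanol retains more adapter. With either method, first test the conditions on adapter plus a control oligo the size of your shortest ligated product.

If that product is within about 20 to 30 nucleotides of the adapter fragments, beads will separate them poorly. Use a 10% urea polyacrylamide gel instead, cutting by markers and precipitating with glycogen, though you may lose half the material.

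Adapter dimers are best removed after PCR, when you can afford losses. Run a 6 to 8% native polyacrylamide gel and cut 30 to 80 bp above the dimer band, using a no-insert library to locate it. Titrating the adapter down beforehand often helps more than an extra cleanup.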